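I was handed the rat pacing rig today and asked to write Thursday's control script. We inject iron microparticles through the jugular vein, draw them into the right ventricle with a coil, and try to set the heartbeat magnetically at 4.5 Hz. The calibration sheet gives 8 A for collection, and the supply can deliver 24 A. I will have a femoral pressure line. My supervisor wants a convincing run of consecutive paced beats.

My instinct is to leave a few amps flowing between pulses so that I don't lose the iron. But what actually triggers a beat? It is probably the particles hitting the wall, and they cannot hit it again unless I let them go. A holding current would leave me plenty of iron and hardly any capture. Long pulses with short gaps would do the same, and I can't count on 24 A to compensate.

So I need the field off most of the time. I'll hold 8 A through injection and for another minute, then switch to square 16 A pulses. The period is about 222 ms, which gives 40 ms on and 182 ms at zero. I must check that the measured current gets there and that the core has low coercivity.

I'll score beats from femoral pressure, since the coil will corrupt the ECG. These settings aren't a proven optimum, and I should warn my supervisor to expect seconds of capture, perhaps twenty. When it fades, I'll leave the baseline at zero.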